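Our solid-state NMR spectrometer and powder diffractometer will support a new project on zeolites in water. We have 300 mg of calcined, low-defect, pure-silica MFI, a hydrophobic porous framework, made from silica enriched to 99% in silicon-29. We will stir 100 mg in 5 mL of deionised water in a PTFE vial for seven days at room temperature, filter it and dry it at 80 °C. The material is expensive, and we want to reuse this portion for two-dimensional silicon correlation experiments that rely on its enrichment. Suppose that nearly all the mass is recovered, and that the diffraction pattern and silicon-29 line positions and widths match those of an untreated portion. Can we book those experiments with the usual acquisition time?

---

An unchanged structure does not by itself guarantee an unchanged signal, since silicon–oxygen bonds can break and re-form in water while the framework looks the same. Could that dilute the silicon-29? It matters because correlations need labelled pairs, so their intensity falls roughly as the square of the enrichment. But dilution needs a supply of ordinary silicon. PTFE provides none, and even a milligram of silica per litre in the water would amount to five micrograms against 100 mg of sample. Any silicon that dissolves and redeposits is the sample's own. Oxygen may exchange, but it is replaced by almost entirely nonmagnetic oxygen from the water.

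Might enough dissolve to cost sensitivity? Taking the solubility of amorphous silica, roughly 120 mg per litre, as a generous ceiling, 5 mL would remove about 0.6 mg. That is under one percent and fits the nearly complete recovery. Extensive hydrolysis would also create silanols and disturb the sharp silicon lines, which have not changed.

What about relaxation, which sets the delay between scans? In pure-silica zeolites, paramagnetic oxygen in the pores helps silicon relax, so water displacing it could lengthen the experiment. Would water get in and stay there? Low-defect MFI is so hydrophobic that filling its channels with liquid water takes pressures approaching a thousand atmospheres. Stirring in a vial supplies nothing like that, and the little adsorbed at defects or outer surfaces should largely leave at 80 °C. Oxygen diffuses quickly back through the open channels during handling in air, so I see no reason for a lasting difference from the untreated powder.

Could the couplings that generate the cross peaks have changed? They depend on bond geometry and distances between silicon atoms, and matching diffraction and line positions indicate that both are preserved.

I am confident that this portion retains its enrichment and should perform like the untreated material. Go ahead and book the correlation experiments with the usual acquisition time.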